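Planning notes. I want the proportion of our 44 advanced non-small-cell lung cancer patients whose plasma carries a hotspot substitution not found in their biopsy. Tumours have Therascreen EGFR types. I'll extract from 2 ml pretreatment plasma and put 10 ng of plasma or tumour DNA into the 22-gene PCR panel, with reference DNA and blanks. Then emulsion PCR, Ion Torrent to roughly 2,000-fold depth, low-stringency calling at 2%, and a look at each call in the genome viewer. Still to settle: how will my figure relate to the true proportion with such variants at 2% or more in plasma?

The first thing I'd weigh is whether permissive calling could manufacture plasma-only variants, since one false call moves your figure by 2.3 percentage points. At 2,000-fold depth, a 2% call needs about 40 supporting reads. Ion Torrent substitution errors typically run at roughly 0.1% to a few tenths of a percent, or a handful of reads, so noise would need to be around ten times its usual level. The platform's main weakness is homopolymer indels, which you aren't counting. Unusually noisy positions should recur across samples and in the reference DNA, and the viewer will expose strand bias and read-end artefacts.

Limited template is the other consideration. Ten nanograms is about 3,000 haploid genomes, of which perhaps 1,000 will span a given amplicon in fragmented plasma DNA. A first-cycle polymerase error would then contribute about 0.1% or less, far below your cutoff. A true 2% variant would be represented by roughly 20 molecules, giving sampling scatter of about half a percentage point. Variants near 2% will fall on either side of the line, but those at 4–5% should rarely be missed. This margin would shrink for any sample yielding much less than 10 ng.

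Your figure should therefore approximate the true proportion, with no substantial inflation from sequencing error and perhaps a patient or two changing category at the threshold. Use the tumour panel reads for the comparison, since Therascreen covers only selected EGFR mutations, and check that the biopsy has adequate coverage at each discordant position. With 44 patients, the 95% interval will be roughly 10–15 points either way, which is likely to exceed the technical error. Report the result as variants present in plasma and undetected in the biopsy. Some could come from clonal haematopoiesis, which still meets your definition, but attributing them to tumour would require matched leukocyte DNA.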